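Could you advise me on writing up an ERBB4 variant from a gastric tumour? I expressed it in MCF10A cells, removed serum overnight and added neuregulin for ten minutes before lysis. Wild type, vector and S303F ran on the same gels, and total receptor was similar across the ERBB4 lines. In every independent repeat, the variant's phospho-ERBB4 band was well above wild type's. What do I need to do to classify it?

You can classify it from these blots. A short pulse after overnight starvation can hide activation, so a variant that matched wild type would need reblotting after eight days without EGF. Yours reproducibly exceeds wild type, and a positive in the short assay is informative.

Divide phospho-ERBB4 by total ERBB4 in each lane, then divide by the wild-type ratio from the same gel and treatment. Show the independent repeats and total receptor levels, and report the variant as activating, stating the stimulation conditions. That call does not require prolonged deprivation.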